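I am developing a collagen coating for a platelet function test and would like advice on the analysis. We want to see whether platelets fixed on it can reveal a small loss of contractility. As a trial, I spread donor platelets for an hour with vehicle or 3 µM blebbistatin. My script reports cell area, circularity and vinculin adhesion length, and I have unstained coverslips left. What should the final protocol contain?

A spread platelet can look normal while pulling with only about half its usual force. Mild myosin inhibition loosens the packing of its bundles and adhesions, which your script does not measure. I would add three readouts.

For actin, collect phalloidin STED images with approximately 20 nm pixels. Take perpendicular profiles and divide each bundle's background-corrected integrated signal by its full width at half maximum. For co-stained myosin IIA, use one segmentation threshold and find the median cluster intensity per cell. Treatment should reduce both.

For vinculin, perform Alexa Fluor 647 STORM on separate coverslips. Start DBSCAN within adhesions at 17 nm and 15 points, check those settings on controls, then hold them fixed. Expect cluster area to rise and localisations per unit cluster area to drop.

Label and image each donor's pair identically, select regions blind in 20 to 50 cells per condition, and compare paired donor summaries. Retain your shape measurements as controls.

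Support for this approach is limited and comes from fibrinogen, so pilot it on collagen and check force independently with microposts.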